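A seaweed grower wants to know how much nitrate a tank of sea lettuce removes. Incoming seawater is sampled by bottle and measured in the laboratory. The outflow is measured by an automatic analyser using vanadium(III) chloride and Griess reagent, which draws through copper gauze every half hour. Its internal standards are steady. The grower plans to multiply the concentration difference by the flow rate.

At steady state, removal is Q × (Cin − Cout), where Q is flow. The analyser, however, infers Cout from colour. Nitrate becomes nitrite, then a diazonium intermediate, then dye.

Let f be the sample's colour yield relative to the standard's. The reported outflow is f × Cout, so calculated removal is too high by Q × (1 − f) × Cout.

Here f is probably below one. A few millilitres standing against copper gauze can gain several micromolar copper within minutes, and interference starts near 2 µM. Vanadium reduces Cu(II) to Cu(I), which appears to destroy the intermediate and hinder nitrate reduction. Readings could fall by roughly a third, with the seaweed getting the credit. Internal standards bypass the gauze and reveal nothing about f.

To estimate it, pass replicate portions of fresh outflow through the gauze and through an all-plastic inlet, each with a half-hour wait. Then f = gauze/plastic, and percentage bias is 100 × (f − 1), judged against replicate scatter.

Because leaching varies, dividing by one f is unreliable. Replace the gauze with a regularly changed polymer filter in a plastic holder.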